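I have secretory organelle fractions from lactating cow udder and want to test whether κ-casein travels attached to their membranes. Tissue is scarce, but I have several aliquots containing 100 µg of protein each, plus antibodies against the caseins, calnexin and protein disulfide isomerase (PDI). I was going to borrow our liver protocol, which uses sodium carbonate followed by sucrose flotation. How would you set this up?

I would replace the carbonate step. Unlike liver organelles, yours are packed with aggregated casein, and carbonate can leave some contents behind even when reinforced with saponin, DTT and 1 M KCl. Enough may float to make a luminal protein look attached.

Choose conditions that take the micelles apart while opening the membrane. Dilute an aliquot five- to tenfold to 250 µl in 25 mM HEPES-KOH pH 7.4 containing 20 mM EDTA, 150 mM NaCl, 5 mM DTT, 0.1% saponin, 0.3% Tween 20 and protease inhibitors. Keep everything at 4°C. After half an hour, pellet at 110,000 g for one hour, wash in 10 mM HEPES pH 7.4, and pellet again. Bring the membranes to 2 ml in 60% sucrose, overlay with 2 ml of 40% and 0.5 ml of 10%, and centrifuge at 35,000 g for 15 hours.

The case for this buffer comes from qualitative rat work, so bovine κ-casein needs its own validation. Spend one aliquot on an unpermeabilised control and blot every fraction. Interpret floating κ-casein as associated only once calnexin is in the top 3 ml and essentially all PDI is in the first supernatant.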